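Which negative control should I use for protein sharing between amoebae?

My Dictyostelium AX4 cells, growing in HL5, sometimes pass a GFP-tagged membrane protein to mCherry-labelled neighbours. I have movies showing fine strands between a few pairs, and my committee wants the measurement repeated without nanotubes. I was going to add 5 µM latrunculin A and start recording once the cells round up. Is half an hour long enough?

Switch to 50 µM cytochalasin D for 20–60 minutes at 22 °C, and keep it present while recording. Rounded Dictyostelium cells still make nanotubes in 5 µM latrunculin A. With 10 µM latrunculin B, expect around 25 times the usual number, possibly held up by microtubules. Either could leave tube traffic in your negative control.

This has not been widely replicated, so verify it live. Alongside DMSO and cytochalasin dishes, run latrunculin B with and without cytochalasin, keeping solvent equal. Latrunculin alone should give plenty of tubes, and adding cytochalasin should leave none visible.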